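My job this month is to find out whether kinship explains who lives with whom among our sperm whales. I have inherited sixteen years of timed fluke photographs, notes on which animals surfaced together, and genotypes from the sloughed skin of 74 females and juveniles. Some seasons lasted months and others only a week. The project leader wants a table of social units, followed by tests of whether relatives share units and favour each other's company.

Everything depends on the table, so most of my effort goes there. I'll set the genotypes aside and link whales identified within two hours of each other in at least two years. That gives only a draft. Sixteen years of permanent links could unite families that were slowly merging or usually apart, pulling down within-unit relatedness. There might be no single weak link to give them away.

For every well-covered year, I'll compute daily half-weight indices inside each draft unit. The formula is 2x/(a+b), with x the days a pair shared a coordinated surface cluster, within about 40 metres, and a and b their respective days identified. I'll partition each network by eigenvector-based modularity, taking values over roughly 0.3 as suggesting subdivision. Whales with absolute eigenvector values under 0.1 get a question mark. Finding no division in a week-long season won't demonstrate cohesion.

Then I'll list how many days the subsets spent together and apart each year. A sustained move from separate lives to nearly constant company goes in the table as two units, with the timing of their merger. Ups and downs go in as one unit with named modules. Few such cases are documented and there is no validated dividing line, so I'll run the kinship tests pooled and split.

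Now I can test relatedness against shared membership by matrix permutation. Within units whose adult females are all genotyped, I'll also test it against association, measured as periods clustered together over periods when both whales were identified. Zero denominators are missing values. Mothers paired with their dependent calves come out, while the calves' other pairs stay. I'll permute using two-hour and daily periods, expecting little power in small units.

Finally, I'll match modules against genetic mother-offspring clusters, since separate matrilines could explain a correlation. Any between-unit test gets repeated without merging pairs, because one pair can carry nearly the whole effect.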